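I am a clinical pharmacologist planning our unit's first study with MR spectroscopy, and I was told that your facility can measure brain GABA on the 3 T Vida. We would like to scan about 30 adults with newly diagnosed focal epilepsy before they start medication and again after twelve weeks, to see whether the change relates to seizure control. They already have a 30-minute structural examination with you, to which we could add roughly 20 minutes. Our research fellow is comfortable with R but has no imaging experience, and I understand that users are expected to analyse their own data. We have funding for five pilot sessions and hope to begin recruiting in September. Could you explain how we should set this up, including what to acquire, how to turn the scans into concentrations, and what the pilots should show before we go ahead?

I would use your 20 minutes for one well-measured region with MEGA-PRESS, an editing sequence that separates GABA from larger overlapping signals. The result is called GABA+, because roughly half comes from macromolecules. Confirm now that the sequence is available for the Vida's software version, as obtaining it can take months.

Use a 3 × 3 × 3 cm voxel in midline parietal or occipital cortex, which gives reliable spectra and suits a general drug effect. Targeting the focus is harder, especially in the temporal lobe. Typical settings are TR 2 seconds, TE 68 ms, editing pulses at 1.9 and 7.5 ppm, and 320 transients, taking about 11 minutes. Placement, shimming and a short unsuppressed water reference fill most of the remainder. Run it after a 1 mm 3D T1 but before diffusion imaging, which causes frequency drift. Export the raw TWIX files that day, since they are soon overwritten and don't reach the clinical archive.

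For analysis, I'd use Gannet, which is free but needs MATLAB. It aligns and fits the spectra and, with SPM and the T1, gives tissue-corrected GABA+ relative to water in institutional units. Report the creatine ratio as a check. The R package spant is an alternative, though it leaves more choices to a beginner. Have a spectroscopist review the pilot results with your fellow.

Spend the pilots on two volunteers scanned twice on separate days, then one patient through the whole procedure. Look for a clear peak at 3.0 ppm, water linewidth below about 10 Hz, fit error below about 12%, and repeats within 10 to 15%. If they fall short, check shimming, head padding and placement first.

Thirty completers should detect a mean change of roughly 8%, but only a strong relationship with seizure control, so treat that as exploratory. Record the drug, dose timing, last seizure and any rescue benzodiazepines, keep time of day consistent, and reserve rapid-access slots so that baseline scans never delay treatment.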